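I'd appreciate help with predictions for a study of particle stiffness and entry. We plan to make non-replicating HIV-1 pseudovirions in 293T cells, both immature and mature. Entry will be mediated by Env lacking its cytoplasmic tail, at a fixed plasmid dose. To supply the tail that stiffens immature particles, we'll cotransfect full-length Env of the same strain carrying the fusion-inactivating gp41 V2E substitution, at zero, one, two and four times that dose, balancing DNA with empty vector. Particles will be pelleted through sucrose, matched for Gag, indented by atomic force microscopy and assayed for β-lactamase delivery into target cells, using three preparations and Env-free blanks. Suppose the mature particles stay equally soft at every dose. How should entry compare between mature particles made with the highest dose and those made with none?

Equal softness would suggest equal entry only if the added Env left the working Env alone. However, Env trimerises in the endoplasmic reticulum without needing its tail, so these two forms will make mixed trimers, and V2E dominantly inhibits fusion. With equal expression per plasmid and random mixing, a fourfold excess leaves roughly (1/5)³, or 1%, of trimers free of mutant subunits. Maturation does not relieve this inhibition, which would also confound your immature series. A membrane-anchored tail lacking the ectodomain would avoid the mixing.

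Mature particles made with the highest dose should therefore enter far less efficiently than those made with none, possibly approaching background, despite being equally soft.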